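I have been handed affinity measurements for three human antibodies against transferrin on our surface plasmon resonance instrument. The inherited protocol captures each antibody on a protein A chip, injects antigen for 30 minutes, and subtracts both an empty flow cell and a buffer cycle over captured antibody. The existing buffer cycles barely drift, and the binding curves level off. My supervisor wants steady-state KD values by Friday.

I should couple each antibody covalently and compare curve shapes and constants before trusting those plateaus. My buffer cycle tells me how fast free antibody leaves protein A. Some antibodies leave faster once antigen binds, and no blank can show that. A level trace could be continued binding canceled by departing complexes, which would lower my plateaus and probably inflate the observed rates.

To see whether this is happening, I will capture equal amounts and expose them to my top transferrin concentration, an unrelated protein, and buffer. Transferrin over an unrelated antibody completes the controls. I want up to two hours of contact, as injection volume allows, and I will read the unsubtracted traces. A decline steeper than the blank, unique to the matching pair, indicates induced release.

The evidence for this effect is limited and comes from biolayer interferometry, but my chip relies on the same capture interaction. All three antibodies need checking, even if their constant regions match. For any that shed, I will report the constants from the amine-coupled surface.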